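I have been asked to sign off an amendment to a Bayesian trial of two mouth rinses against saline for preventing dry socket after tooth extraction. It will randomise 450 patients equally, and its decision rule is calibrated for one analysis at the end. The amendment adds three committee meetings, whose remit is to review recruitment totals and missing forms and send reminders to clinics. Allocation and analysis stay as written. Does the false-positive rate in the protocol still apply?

Each patient gets a rinse at random and contributes one yes-or-no outcome, so the final data are three counts, each out of 150. The original calibration describes exactly that process. My question is whether the meetings alter it.

I would have work to do if the committee could close an arm after seeing outcomes. Dropping arms by expected loss is known to raise familywise type I error in a simulated Bayesian design with a control and two treatments, even though the total and final rule stay put. With that kind of amendment, I would simulate the dropping and enlarge the first stage until error met our target.

But this committee looks at recruitment and paperwork, and its only action is to send reminders. No outcome influences who gets which rinse, when enrolment ends or how the counts are analysed. If I added these meetings to the simulation code, they would have nothing to act on.

I will sign off the amendment with the existing false-positive rate and sample size.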